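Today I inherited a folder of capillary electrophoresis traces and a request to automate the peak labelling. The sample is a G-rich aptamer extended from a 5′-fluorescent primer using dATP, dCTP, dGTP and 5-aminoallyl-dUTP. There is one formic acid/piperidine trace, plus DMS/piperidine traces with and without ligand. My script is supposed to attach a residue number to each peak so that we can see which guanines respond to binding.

The aminoallyl-dUTP in that mix changes my peak list. The incorporated residue, X, is cleaved in both chemistries, whichever instrument separates the fragments. A script expecting only purines in the ladder, or only guanines with DMS, would slip by one assignment at every X. I will therefore align formic acid peaks to A, G and X, align DMS peaks to G and X, and omit X from protection scoring. Since this reactivity is thinly documented, I will request a dTTP-made control, which should lack those peaks.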